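Flow cytometry is used to follow protein levels as cells change. For TIM-3, a receptor on T cells, labelling unopened cells can suggest a decline during culture, while whole-cell extracts show an increase. The receptor accumulates internally, where antibodies cannot go. In general, a boundary between reagent and target can make the target seem scarce or unreactive.

**Exercise**

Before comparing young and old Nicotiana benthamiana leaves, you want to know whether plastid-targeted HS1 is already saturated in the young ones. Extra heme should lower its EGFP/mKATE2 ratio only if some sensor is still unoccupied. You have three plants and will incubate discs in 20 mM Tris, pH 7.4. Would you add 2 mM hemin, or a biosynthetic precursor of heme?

**Solution**

The test draws a conclusion from an absent response to something supplied externally. Such an absence is equally expected if the substance stays outside. Hemin corresponds to the antibody, the leaf's coverings to the T cell membrane, and the plastid sensor to the internal receptor. Poor entry would thus be misread as saturation. Making an extract solves the TIM-3 problem, but here would destroy the compartment of interest.

Choose the precursor. Discs bathed in hemin without surfactant may show no sensor change, even in the cytosol, and inadequate uptake is the probable explanation. The evidence across laboratories is mixed, so include one hemin set to check your own material.

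Feed 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM for about 24 hours in darkness. It raises labile heme in plastids, cytosol and mitochondria, with little nuclear response. A dose-dependent fall in ratio rules out saturation. Also lower heme with 125, 250 and 500 µM gabaculine for 24 hours, and confirm that the ratio climbs above an age-matched mock.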